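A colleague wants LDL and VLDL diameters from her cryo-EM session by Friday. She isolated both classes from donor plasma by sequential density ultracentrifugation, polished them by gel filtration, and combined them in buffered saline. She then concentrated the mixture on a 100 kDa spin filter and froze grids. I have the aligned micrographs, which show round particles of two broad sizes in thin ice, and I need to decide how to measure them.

The spin filter makes me pause briefly. When plasma itself is concentrated that way, albumin, immunoglobulins and fibrinogen stay behind and produce a grain that conceals LDL. In that case I could trust VLDL but would call LDL only putative.

Her lipoproteins, however, were purified before they reached the filter. The soluble plasma proteins were already gone, so there is nothing to create that grain. LDL is detectable in purified mixtures, and I can measure both classes directly from these images.

I will confirm the pixel calibration, discard micrographs with crystalline ice or drift, and pick separate particles within the holes. Filled particles of about 18–25 nm will be classed as LDL, and those of roughly 30–80 nm as VLDL. I will fit circles, compare a subset with hand measurements, and report each class's median, spread and particle count, noting any intermediate sizes.

As usual, I will not convert counts into concentrations, since particles can stick to carbon. She needs no further isolation or spiking control for this job.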